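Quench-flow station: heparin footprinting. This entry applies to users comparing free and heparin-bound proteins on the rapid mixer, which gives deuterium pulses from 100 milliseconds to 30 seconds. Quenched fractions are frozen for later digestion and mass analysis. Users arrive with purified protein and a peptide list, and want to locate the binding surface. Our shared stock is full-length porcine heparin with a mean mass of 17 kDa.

1. **Load five proteins per heparin chain first.** Long chains collect multiple proteins and may aggregate them. Conventional ligand excess, and even 1:1, can therefore cause blanket protection and peptide loss, however fast the mixer.
2. **Prepare 2:1 and protein-only syringes as well.** These reveal dose dependence. Heparin (mg/mL) equals protein (µM) × 17 / (1000 × ratio), so 20 µM protein takes 0.068 mg/mL at 5:1.
3. **Look for a size-exclusion shift in the labeling buffer.** Salt weakens binding and may raise the dose required.
4. **Run short deuterium pulses on every mixture.** Limiting heparin may protect only briefly, and undeuterated runs cannot expose global protection.
5. **Compare uptake, coverage and envelopes with the control.** Examine double envelopes before averaging, since they may represent mixed populations.
6. **Adopt the lowest dose giving a repeatable, local footprint.** Cut heparin if peptides drop out, and raise it slowly if nothing responds. Regions appearing only at higher doses may be indirect.
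7. **Recheck for each new protein.** Support for 5:1 is limited, and experience elsewhere is mixed.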